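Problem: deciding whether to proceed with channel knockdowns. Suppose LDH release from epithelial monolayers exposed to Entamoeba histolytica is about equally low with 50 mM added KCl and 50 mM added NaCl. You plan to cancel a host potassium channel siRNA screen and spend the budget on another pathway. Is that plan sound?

Cancelling is premature. NaCl itself protects and can nearly equal KCl at this dose, concealing a roughly threefold potency difference.

Repeat with KCl, NaCl and choline chloride at 12.5 and 50 mM against no addition. If a control reduces killing, titrate each from a few millimolar upward, including potassium sulfate at matched potassium. Similar half-inhibitory concentrations for the potassium salts, with clearly higher ones for the controls, support selectivity. Salts reach both organisms, so the host's role still needs testing. Hold the budget, and proceed with the screen if the curves separate.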